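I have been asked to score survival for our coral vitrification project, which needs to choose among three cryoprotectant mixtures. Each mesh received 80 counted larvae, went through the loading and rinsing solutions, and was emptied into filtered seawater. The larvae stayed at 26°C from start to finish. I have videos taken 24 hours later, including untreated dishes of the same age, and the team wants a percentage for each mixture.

Dividing swimmers by the number loaded is the obvious move, provided each swimmer is one original larva. That can fail after vitrification and warming, when larvae can apparently crack into pieces that swim like smaller whole animals. In that case I would compare volumes with untreated controls before trusting the count.

These larvae stayed at 26°C, though, so there was no cooling or warming to crack them. I will count the normally shaped larvae swimming forward, divide by 80, multiply by 100, and report that as survival beside the untreated value.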